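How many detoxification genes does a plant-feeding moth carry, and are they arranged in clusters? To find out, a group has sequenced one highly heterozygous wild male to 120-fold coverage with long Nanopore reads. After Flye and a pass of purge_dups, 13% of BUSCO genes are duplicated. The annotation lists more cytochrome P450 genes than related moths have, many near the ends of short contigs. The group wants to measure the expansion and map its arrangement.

The count depends on how two sets of chromosomes become one assembly, so begin with the reads.

At total depth C, each haplotype supplies about C/2. Where the haplotypes are similar, their reads merge into one path through the assembly graph. Where they diverge, the path forks, and the assembler may end the contig and output both branches. One gene then looks like two, and one cluster looks like several fragments.

Purging deletes the redundant branches it recognizes, called haplotigs. Missed branches still inflate the count, and the clusters remain broken. But a branch exists only because reads support it. Without those reads, a new assembly can run through the locus. The procedure follows from this.

First note assembly size, N50 and BUSCO scores, and flag haplotigs with purge_dups. Since each read must choose between alleles, align against the complete assembly, haplotigs included, using LAST and last-split. Remove reads assigned to haplotigs and retain the remainder, aligned or not. For split reads, an untested but reasonable criterion is removal when most aligned bases lie in haplotigs. Then **assemble the retained reads from scratch with Flye**.

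Filtered loci now have depth C/2, here about 60-fold. That must suffice for assembly, and it no longer signals redundancy by itself, so derive new purging cutoffs from each round's histogram. Since some forks survive, repeat until no haplotigs are detected, saving each result.

Filtering can also remove real sequence. Therefore choose whichever round best combines long contigs with low BUSCO duplication, without appreciable loss of completeness. The evidence for this procedure is confined to a few tunicate assemblies, so verify improvement over the once-purged draft.

Finally, polish, annotate and recount. With the original reads mapped back, true copies should generally show depth C, unless hemizygous or too divergent for both alleles to align. The clusters describe a mosaic of this moth's haplotypes.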